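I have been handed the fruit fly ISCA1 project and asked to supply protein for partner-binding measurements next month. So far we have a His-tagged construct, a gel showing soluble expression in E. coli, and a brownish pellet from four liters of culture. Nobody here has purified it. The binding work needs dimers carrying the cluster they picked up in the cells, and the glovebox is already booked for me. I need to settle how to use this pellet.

I should purify half in air and half in the box, with identical buffers, and compare UV-visible spectra before anything else. Committing it all to the box could waste it. His-tagged mouse ISCA1 can precipitate there, although in air it stays soluble with nearly all its [2Fe–2S], ready for transfer. Mouse ISCA2 is fine anaerobically, and labs report mixed experiences, so I have to test the fly protein myself.

Good iron numbers won't reassure me, since air can leave a protein loaded with a different cluster, or with one bound at different cysteines. If the spectra disagree, I'll default to the box.

If they agree, I'll take whichever route gives more cluster, calculated as moles of soluble monomer × occupancy / 2. Assuming one [2Fe–2S] per dimer, occupancy is the lower of iron and sulfide per monomer.

Should only the air half survive, I'll need whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe cultures to see what it held in E. coli. Transfer assays are a separate decision, and those stay anaerobic.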